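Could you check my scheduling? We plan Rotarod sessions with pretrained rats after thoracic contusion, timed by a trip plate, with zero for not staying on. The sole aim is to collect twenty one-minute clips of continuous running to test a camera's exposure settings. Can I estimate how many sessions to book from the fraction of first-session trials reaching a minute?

Stopwatch bias would be the usual concern, but the trip plate removes it.

Your score does require willingness as well as ability, and tests with an added requirement miss true positives. Small RNA sequencing overlooks infected plants in this way, possibly because they process little viral RNA. Injured rats may likewise decline to grip, and counting them as unable understates recovery and dilutes group differences.

That harm requires an inference about ability, though, and you only need footage. A rat that won't run and one that can't both supply no clip.

Keep every trial in the denominator. Once some trials reach a minute, divide twenty by the successful fraction for a rough trial count, then by trials per session, updating the estimate as the rats recover and stopping once you have your clips.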